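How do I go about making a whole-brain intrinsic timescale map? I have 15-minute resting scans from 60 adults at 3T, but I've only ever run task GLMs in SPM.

You compute each voxel's autocorrelation function from the cleaned resting data and summarize how slowly it decays. I'd use the area under its initial positive part, which needs only SPM and a short MATLAB script.

Preprocess as usual, with realignment, slice timing, distortion correction if available, and normalization, but leave smoothing until later. Set up a first-level GLM with no conditions, using 24 motion regressors and about five components each from white matter and CSF, which the PhysIO toolbox can generate. Keep the 128 s high-pass filter and set serial correlations to none, since prewhitening removes what you want to measure. Choose to write residuals at estimation, as these are your cleaned time series. CONN also works, but turn off its default low-pass filtering, which inflates autocorrelation.

Load the residuals with spm_read_vols. For each gray matter voxel, subtract the mean and run xcorr with the 'coeff' option. Sum the values from lag 1 until just before the first nonpositive one, then multiply by TR to get seconds. Save with spm_write_vol and smooth by 4 to 6 mm within the mask. Average across people for the group map, or use your usual second-level models to test covariates, including mean framewise displacement.

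Try five people first. You should see broadly longer timescales in association cortex than in sensorimotor cortex, and short ones subcortically. Compare maps from each half of the scan. Exclude heavy movers, say above 0.25 mm mean displacement. If you censor frames, omit the affected pairs at each lag rather than closing the gaps.

Also map temporal SNR (tSNR), each voxel's mean before denoising divided by its standard deviation. Thermal noise makes voxels look fast, but dropout near the sinuses can behave like slow noise and mimic long timescales. The direction varies between datasets and may depend on smoothing, so plot timescale against tSNR in your ventromedial, orbitofrontal and inferior temporal voxels. If they're related, regress out tSNR across voxels and check that the remaining pattern replicates, ideally in public data from another scanner.

If the maps are too noisy, average them within Schaefer 400 parcels. Lag-1 autocorrelation is a good alternative at a TR of 2 s or more, while an exponential fit is more workable at subsecond TRs. All of these reflect hemodynamics as well as neural activity.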